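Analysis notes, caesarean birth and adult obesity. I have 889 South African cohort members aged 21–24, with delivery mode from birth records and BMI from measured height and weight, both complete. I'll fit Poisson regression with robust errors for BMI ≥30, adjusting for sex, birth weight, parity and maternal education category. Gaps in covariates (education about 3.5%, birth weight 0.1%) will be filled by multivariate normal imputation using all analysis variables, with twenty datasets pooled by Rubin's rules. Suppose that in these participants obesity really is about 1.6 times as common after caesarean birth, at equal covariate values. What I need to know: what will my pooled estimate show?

Multivariate normal imputation was built for continuous, roughly Gaussian variables with linear relationships. Birth weight fits reasonably well, but education is categorical, so its imputed values can be fractional or out of range, and rounding can distort them. However, only about 31 participants lack education and about one lacks birth weight, while exposure and outcome are complete. To shift the estimate appreciably, education would need to be a very strong confounder and those few values badly misassigned. Imperfect imputation should leave only a small fraction of its confounding uncorrected, probably moving the ratio by a few hundredths at most. Including the outcome in the imputation is correct, and twenty datasets are ample.

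Poisson regression was developed for counts whose variance equals their mean, which a binary outcome does not satisfy. The robust errors correct for that mismatch, and the log link estimates the prevalence ratio directly, without the exaggeration an odds ratio would give for a common outcome. Precision depends mainly on the number of obese participants born by caesarean. If, for illustration, 10–20% of births were caesarean and obesity affected about 12% of the rest, there would be roughly 17–34 such cases, enough for a stable but imprecise fit.

The pooled adjusted prevalence ratio should therefore be close to 1.6, and very similar to the complete-case estimate. Under those illustrative frequencies, a rough 95% interval would run from about 1.0–1.1 to 2.3–2.6, so statistical significance could be borderline even though the association is recovered correctly.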